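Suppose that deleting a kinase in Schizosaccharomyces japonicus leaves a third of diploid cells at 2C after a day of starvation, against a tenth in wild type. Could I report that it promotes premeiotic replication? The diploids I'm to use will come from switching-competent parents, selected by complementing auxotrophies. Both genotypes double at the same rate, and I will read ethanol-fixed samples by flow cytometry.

General sickness is the obvious objection, but equal doubling rates argue against it.

What bothers me is that the markers hold two genomes together while the locus governing entry into meiosis remains changeable. Where eligibility can drift out of sight of selection, two cultures may differ in how many cells qualify, with no difference in how qualified cells perform.

In S. pombe, conventionally selected diploids include cells that express only one mating type or mate, probably because of switching. I can only suspect the same in S. japonicus. If it holds, my extra 2C cells might never have received the meiotic signal, and I'd be assigning the kinase a replication role that it lacks. I could report only that more cells remain at 2C.

To go further, I'd look for mating under the microscope and fit P-specific and M-specific fluorescent reporters. A real defect should persist among single cells expressing both. The established pombe remedy is to cross mat1-P and mat1-M parents that both carry nonswitching H1Δ17, with a different antibiotic marker linked to each allele, and select for both. I can't assume that this exact deletion transfers, so I'll seek equivalent parents, verify that they don't switch, mark each allele, and repeat the comparison with fresh double-resistant diploids.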